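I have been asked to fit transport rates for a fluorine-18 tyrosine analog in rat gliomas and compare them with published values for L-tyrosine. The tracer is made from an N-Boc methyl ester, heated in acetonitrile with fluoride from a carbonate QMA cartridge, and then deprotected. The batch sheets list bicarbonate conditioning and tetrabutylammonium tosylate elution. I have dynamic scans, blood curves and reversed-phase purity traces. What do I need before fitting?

Hot, basic labeling can remove the alpha proton, and reversed-phase traces cannot show the resulting racemization. With a Boc methyl ester, my curves probably describe nearly equal amounts of two enantiomers. Tosylate protects little better than hydroxide. It displaces basic anions from the resin, and bicarbonate conditioning makes the eluate more basic than water rinsing does.

So I first need chiral HPLC of precursor and tracer, on a column shown to resolve the racemate. Peak areas give the enantiomeric excess: ee = 100 × (S − R)/(S + R). If the tracer's ee is low, I cannot report L-isomer rates.

My main request would then be an N-trityl tert-butyl ester, which should stay essentially enantiopure even with hydroxide. A Boc tert-butyl ester should keep most of its ee. That ranking comes from compounds that differ in other ways too, so the new batch needs measuring before we rescan.

I will also suggest rinsing the 46 mg cartridge with just 2 mL of water, although that advice rests on aqueous pH, and its effect on ee is unmeasured.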